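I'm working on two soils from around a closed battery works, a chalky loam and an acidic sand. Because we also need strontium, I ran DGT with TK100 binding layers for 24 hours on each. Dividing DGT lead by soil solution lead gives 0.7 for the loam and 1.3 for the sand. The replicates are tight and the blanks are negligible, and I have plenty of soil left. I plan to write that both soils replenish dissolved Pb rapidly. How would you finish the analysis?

Measure Pb with Chelex before you write that. Your ratio reflects native resupply only when the sampler leaves the soil chemistry otherwise alone. TK100 exchanges protons for the cations it collects, and the resulting acidity can apparently release sorbed Pb. It can give ratios some three to ten times those from Chelex, enough to make poor resupply look rapid. Neither blanks nor replicates would reveal this.

1. Deploy Chelex and TK100 samplers on portions of each soil, matching moisture, equilibration, temperature and duration. Measure soil solution Pb from the same batches.

2. Elute the layers and obtain the bound mass from M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes belong to the layer and eluate, and fe is the recovery for that particular resin and eluate fraction.

3. Convert to cDGT = MΔg/(DAt), with diffusion layer thickness Δg, diffusion coefficient D, window area A and time t. Then calculate R = cDGT/csolution for each resin.

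4. Wherever TK100 is clearly higher, draw your conclusion from Chelex. A Chelex R around 0.2 would mean limited resupply. Your 1.3 already points to mobilization, barring measurement error, because removal alone cannot push R above 1. Your 0.7 may be inflated too, since carbonate does not guarantee protection.

5. Until you have the pairs, quote both figures as upper bounds. Don't divide them by a common factor, because the excess depends on the soil and will probably be greater in the sand.

6. To examine the cause, compare pH at the sampler face with that of the bulk soil, and titrate each soil with acid to measure its buffering. Local acidification is the likely explanation, but it lacks direct confirmation in soil.

Continue to take Sr from TK100. Chelex can read far too low for Sr, especially in chalky soil, probably because competing cations displace it.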